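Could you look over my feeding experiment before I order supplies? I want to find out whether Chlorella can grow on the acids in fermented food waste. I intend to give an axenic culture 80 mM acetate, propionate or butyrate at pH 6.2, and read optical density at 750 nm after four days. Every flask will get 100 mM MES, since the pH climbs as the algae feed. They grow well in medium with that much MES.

Make MES concentration a variable. A buffer the algae tolerate alone could still make a usable acid look toxic, and you would discard a good feed. The evidence for this is slim and concerns phosphate with bacteria, so your flasks must settle it for MES and Chlorella.

Set up all three acids and an acid-free medium at 0, 10, 50 and 100 mM MES, each with three independent cultures and a sterile blank. Bring every complete medium to pH 6.2, and check it after sterilization and at harvest.

Subtract blanks, then express each density relative to the acid-free flasks with the same MES. Fit density against acid, MES and their interaction. If an acid's effect changes with MES, retest it with sodium chloride replacing MES at equal ionic strength. Don't add salt throughout to even out sodium, as that might deepen inhibition.

Keep the lowest MES level that limits drift to about 0.3 units, checking that adjacent levels agree. If pH climbs too far, harvest earlier or titrate automatically. Where levels disagree, report each with its final pH, since drift may be responsible.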